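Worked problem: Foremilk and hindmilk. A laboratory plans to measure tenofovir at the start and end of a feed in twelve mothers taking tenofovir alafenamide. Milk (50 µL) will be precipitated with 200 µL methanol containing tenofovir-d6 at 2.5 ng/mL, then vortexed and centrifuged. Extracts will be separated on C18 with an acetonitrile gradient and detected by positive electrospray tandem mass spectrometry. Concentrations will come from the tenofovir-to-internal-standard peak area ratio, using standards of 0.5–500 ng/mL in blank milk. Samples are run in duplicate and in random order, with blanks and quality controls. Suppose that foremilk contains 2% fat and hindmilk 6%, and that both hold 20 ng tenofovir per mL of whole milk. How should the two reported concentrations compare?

Each 50 µL aliquot contains 1 ng of tenofovir and receives 0.5 ng of tenofovir-d6, giving a mass ratio of 2 in both samples. Foremilk contributes roughly 1 µL of fat and hindmilk roughly 3 µL, in a total of about 250 µL. For the results to differ, that extra fat must affect the analyte differently from its internal standard.

One possibility is that fat retains drug or changes the extract volume. Tenofovir is a very polar phosphonate, charged at milk pH, so it should stay in the aqueous methanol. Excluding the fat changes the liquid volume by only about 1% between samples, and this concentrates both compounds equally. Although the watery phase of hindmilk holds about 4% more drug per mL, the assay samples whole milk, so this does not affect the result.

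Another possibility is that extra lipid suppresses ionisation. Most triglyceride is poorly soluble in 80% methanol, and tenofovir elutes from C18 well before the remaining lipids. Salts and lactose may suppress that early region, but the labelled standard nearly co-elutes and experiences much the same effect. Even a halving of both signals would preserve the ratio. At 40 times the lowest standard and 25 times below the highest, neither loss of sensitivity nor saturation is likely.

Both samples should therefore be reported at about 20 ng/mL, agreeing within ordinary assay precision of roughly 5 to 10%. The threefold difference in fat should produce no meaningful difference between foremilk and hindmilk.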